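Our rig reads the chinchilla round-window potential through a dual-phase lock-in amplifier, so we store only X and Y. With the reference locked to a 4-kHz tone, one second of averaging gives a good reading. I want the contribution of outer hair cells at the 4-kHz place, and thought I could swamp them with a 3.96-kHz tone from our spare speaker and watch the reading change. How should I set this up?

Put the spare speaker at 4 kHz, and move the probe and reference to 1.9 kHz. Your original pair selects cells at the probe's traveling-wave peak, whose currents largely cancel before reaching any amplifier. The difference would be about 18 dB below the single-tone reading. The lower probe drives those same cells nearly in phase, making it about 8 dB below.

1. Start at 30 dB SPL for the probe and 55 dB SPL for the second tone.
2. Record with the second tone off and on, then calculate (Xoff − Xon) + i(Yoff − Yon). Subtracting magnitudes loses the phase information.
3. For a difference D dB down, multiply averaging time by 2 × 10^(D/10), assuming independent noise. If one second still suffices at 1.9 kHz, allow 13 seconds per condition, compared with two minutes for your pair.
4. Take half the difference between repeats as noise, and require a 6-dB margin.
5. Step both frequencies at a fixed ratio, assigning results to the second tone's place. Steep phase slopes below 2 kHz suggest neural pickup.

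The expected sizes are provisional, so confirm them on your rig.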